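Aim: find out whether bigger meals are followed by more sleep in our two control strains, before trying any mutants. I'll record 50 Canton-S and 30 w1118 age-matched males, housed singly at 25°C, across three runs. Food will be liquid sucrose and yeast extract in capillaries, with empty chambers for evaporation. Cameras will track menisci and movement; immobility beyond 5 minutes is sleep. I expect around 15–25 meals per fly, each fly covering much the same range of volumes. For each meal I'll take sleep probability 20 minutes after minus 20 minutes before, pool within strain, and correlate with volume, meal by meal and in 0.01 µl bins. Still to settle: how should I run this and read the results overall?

The meals are nested within flies, giving roughly 1,000 Canton-S and 600 w1118 meals from only 80 animals. Pooling could create a false trend if some flies took consistently large meals and also became sleepier after eating. Here, each fly covers much the same volumes and contributes a similar number of meals, and each meal has its own preceding baseline. Differences between flies have little room to generate the slope, so pooling should reflect the relationship within flies. Bootstrapping whole flies will give suitable confidence intervals.

Run as planned, with both strains in all three runs, positions interleaved, and the same light cycle and acclimation period. Correct volumes using each run's empty chambers, and fix the meal threshold and the handling of overlapping windows beforehand. Measure the before window back from meal onset and the after window from meal end.

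For each strain, report the meal-by-meal correlation and the slope, as change in sleep probability per 0.01 µl. Expect a modest correlation even for a real effect, since sleep in one 20-minute window is noisy. Use the bins to show the shape, with counts marked. Their correlation will usually look stronger because averaging removes scatter.

A positive slope with an interval excluding zero, similar across runs, means bigger meals are followed by a greater rise in sleep. Finding that in both strains gives a sound baseline for comparing mutants with their matching background.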